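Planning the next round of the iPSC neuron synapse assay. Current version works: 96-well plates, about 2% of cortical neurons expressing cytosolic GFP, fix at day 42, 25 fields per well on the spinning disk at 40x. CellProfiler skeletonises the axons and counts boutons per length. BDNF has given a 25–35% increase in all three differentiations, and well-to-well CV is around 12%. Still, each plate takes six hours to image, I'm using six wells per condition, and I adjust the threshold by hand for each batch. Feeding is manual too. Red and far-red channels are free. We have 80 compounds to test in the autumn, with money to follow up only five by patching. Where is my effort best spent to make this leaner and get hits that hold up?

Spend it on synaptic markers, since extra GFP boutons may not mean extra synapses.

1. Stain synapsin in red and Homer1 in far-red, and score boutons with synapsin apposed to Homer1. Confirm that BDNF still works, and track axon length and DAPI counts for toxicity.
2. Reanalyse existing plates using 8 to 12 fields per well. If the CV barely rises, you can at least halve imaging.
3. Set thresholds automatically from each plate's vehicle wells.
4. Screen with three or four randomised wells per compound, plus eight vehicle and four BDNF wells per plate, avoiding edges.
5. Retest the best 12 at three doses in a fresh differentiation, then patch the five most convincing.

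Keep feeding manually, as six or seven plates won't repay automation.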